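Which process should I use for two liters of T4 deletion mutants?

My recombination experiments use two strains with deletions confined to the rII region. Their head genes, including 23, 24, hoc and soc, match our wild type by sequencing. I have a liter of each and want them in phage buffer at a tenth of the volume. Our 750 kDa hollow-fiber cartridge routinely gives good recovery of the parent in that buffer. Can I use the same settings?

Most people would reach for the established cartridge protocol, and that is the right choice here.

A separate process is warranted when T4 lacks both the vertex protein gp24 and the decoration protein Hoc. Those particles can lose infectivity during hollow-fiber processing, so they go through size exclusion unless a pilot shows adequate survival. Your strains have wild-type head genes. The rII deletions affect lysis behavior and growth on lambda lysogens, and they leave the capsid the same as the one you already process successfully.

Clarify the lysates, exchange the buffer at your normal pressure and flow, and concentrate each to 100 mL. Include your usual recovery rinse, and clean the system thoroughly between strains so that carryover does not confuse the crosses. Titer the starting and finished stocks on a permissive host. For your routine records, divide final titer times final volume by starting titer times starting volume. The parent's usual recovery is a reasonable planning figure, and you have no need for a column.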